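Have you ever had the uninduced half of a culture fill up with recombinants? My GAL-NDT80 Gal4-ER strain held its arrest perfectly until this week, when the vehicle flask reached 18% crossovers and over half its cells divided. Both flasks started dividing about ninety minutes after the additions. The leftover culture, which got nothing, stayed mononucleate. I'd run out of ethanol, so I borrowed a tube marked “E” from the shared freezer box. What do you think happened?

My bet is that “E” stood for estradiol. Both flasks divided on the same schedule while the untouched culture held, so the addition almost certainly induced NDT80, giving you both crossovers and divisions. A leaky strain would have escaped in the leftover culture too.

Ask the tube's owner, and set it aside meanwhile. It could also be ethanol contaminated with estradiol, which has the same fix. To confirm, split your next arrested culture four ways: nothing, fresh ethanol, the same volume of “E”, and 1 µM estradiol. Score DAPI after three hours. Only the last two should divide. If fresh ethanol does it too, look for carryover in flasks or pipettes.

Your induced samples are probably fine, but repeat the pair with your own labelled ethanol for a valid comparison.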